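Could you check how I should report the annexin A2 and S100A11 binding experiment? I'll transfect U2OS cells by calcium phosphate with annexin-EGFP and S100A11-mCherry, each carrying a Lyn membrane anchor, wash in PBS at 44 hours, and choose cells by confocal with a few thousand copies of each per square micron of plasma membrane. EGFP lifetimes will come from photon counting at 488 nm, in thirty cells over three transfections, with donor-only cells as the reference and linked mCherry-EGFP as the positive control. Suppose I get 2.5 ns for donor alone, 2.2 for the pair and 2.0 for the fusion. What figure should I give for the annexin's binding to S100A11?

Your lifetimes give an apparent FRET efficiency of 1 − 2.2/2.5, or 12%, for the pair, and 20% for the fusion. Reading that as binding assumes that unbound molecules are rarely within transfer range. This holds for soluble proteins at micromolar concentrations, which are typically tens of nanometres or more apart, but your Lyn anchors confine both tags to one plane.

At 3,000 acceptors per square micron, a donor's nearest acceptor is on average about 9 nm away by chance alone. The Förster radius for EGFP and mCherry is a little over 5 nm, and a circle of that radius contains about 0.25 acceptors on average. Allowing for the proteins' bulk and the tags' heights above the membrane, I would roughly expect 5–20% FRET without any binding. That covers your entire signal, and co-clustering of the identical anchors could raise it. Affinity between the tags is a much smaller concern, since EGFP and mCherry have little tendency to pair.

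Neither control separates these explanations. Donor-only cells have no acceptors to act as bystanders, and the fusion only shows that you can detect FRET. Its geometry also differs from that of the complex, so dividing 12 by 20 does not give 60% bound.

I wouldn't give a binding figure from these data. Report a 0.3 ns shortening, or 12% apparent FRET, and say that it is within the range expected from random proximity at this membrane density. The proteins may well bind, but a non-binding pair would probably give a similar drop. To find out, compare against Lyn-anchored mCherry, ideally on a binding-defective S100A11, at matched acceptor densities, and plot efficiency against density down to a few hundred per square micron or less. Bystander FRET falls towards zero with dilution, so a persistent excess over that control would be your evidence for binding.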